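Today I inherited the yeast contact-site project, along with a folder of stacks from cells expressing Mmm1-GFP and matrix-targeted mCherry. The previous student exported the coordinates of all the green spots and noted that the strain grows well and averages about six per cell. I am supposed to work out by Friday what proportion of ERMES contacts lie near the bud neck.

First I must check every green spot against the mCherry signal, slice by slice, keeping only those on or beside a mitochondrion. C-terminally tagged Mmm1 makes foci without mitochondria or ERMES partners in something like a quarter of cells, so the raw coordinates could put contacts where none exist. Good growth and six spots per cell don't exclude that. Our strain's rate may differ, so I'll tally rejected spots and affected cells. For new imaging, I'll tag Mdm12 instead and keep the red marker.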